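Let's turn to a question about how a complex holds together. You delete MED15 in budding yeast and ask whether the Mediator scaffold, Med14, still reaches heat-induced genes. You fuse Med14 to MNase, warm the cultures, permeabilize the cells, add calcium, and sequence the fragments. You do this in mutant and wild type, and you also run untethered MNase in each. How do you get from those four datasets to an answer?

Remember that your control enzyme is a gene product too. The mutant may make more of it, or give it easier access to DNA. Suppose its promoter signal triples at equal depth while the fusion's stays put. Divide, and two-thirds of the binding seems to vanish.

So check fusion and free-enzyme levels by western, and superimpose the scaled controls. If either differs between strains, let each library supply its own background. Where is DNA open but not expected to carry Mediator? At transcription end sites.

Take counts per million in the 500 bases upstream of each start site, following the strand. Divide by those in the 500 bases centered on that gene's end, having averaged replicates that agree. Take log2, and compare genotypes across your predefined heat-induced genes with a Wilcoxon rank-sum test.

Now score free MNase the same way, purely as a negative control. If it shifts as far as Med14, you cannot credit binding.

This fails if your protein binds gene ends or the mutation selectively changes their accessibility. It has also had little validation, so confirm important findings by ChIP.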